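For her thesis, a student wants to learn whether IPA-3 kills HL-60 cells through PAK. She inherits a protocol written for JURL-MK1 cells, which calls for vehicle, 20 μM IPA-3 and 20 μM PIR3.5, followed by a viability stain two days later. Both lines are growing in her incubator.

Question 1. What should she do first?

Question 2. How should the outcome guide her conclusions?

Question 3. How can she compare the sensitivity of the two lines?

Answer 1. Check PIR3.5 against vehicle in HL-60 itself, under her intended conditions. Although harmless elsewhere, it may kill most of these cells, far exceeding IPA-3.

Answer 2. A toxic control should be reported, never subtracted. It leaves IPA-3's mechanism undecided, so she needs an unrelated PAK inhibitor and genetic depletion.

Answer 3. She should match densities and measure accumulation, because identical doses can produce different internal concentrations. After one hour with IPA-3, she records unstained cells by cytometry (excitation 405 nm, emission 450 nm), subtracts untreated fluorescence and divides by diameter cubed.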